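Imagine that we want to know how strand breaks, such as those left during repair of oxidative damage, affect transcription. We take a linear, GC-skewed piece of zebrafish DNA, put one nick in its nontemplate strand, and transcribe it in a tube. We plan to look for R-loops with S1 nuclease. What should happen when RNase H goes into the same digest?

You will want to say less cutting, but be ready for more. In nicked SNRPN DNA, the RNA shields the template, so removing it lets S1 cut through, leaving one fragment ending at the nick and a smear. Even RNase H alone leaves forks behind, presumably displaced strand paired with itself. Test our fish sequence, nicked and unnicked, with each enzyme separately and both together, and confirm hybrid loss with the S9.6 antibody. If only nicked, transcribed DNA breaks strongly, and only with both enzymes, conclude that a hybrid was protecting it.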